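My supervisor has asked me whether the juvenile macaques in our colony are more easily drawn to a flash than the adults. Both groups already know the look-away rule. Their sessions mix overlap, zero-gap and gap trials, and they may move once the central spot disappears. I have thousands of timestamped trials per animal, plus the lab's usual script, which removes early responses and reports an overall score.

The early-response filter has to go. These sessions are useful precisely because the go signal, fixation offset, could precede the flash. The quickest responses establish chance, and those starting roughly 100 ms after the flash show its strongest pull. An overall score would dilute that pull with rule lapses and each animal's habit of waiting.

I'll subtract flash onset from saccade onset on every trial. First saccades within 45° of the goal are correct, and those within 45° of the flash are errors. Pooling trial types, I'll draw each animal's accuracy along that time axis in sliding 20 ms bins. If 70–170 ms is sparsely covered, we need more gap trials.

Then I can compare ages on when accuracy recovers to 75% and how far it sinks below half. Lapse estimates must wait until each group's curve is flat. A borrowed cutoff is unsafe, given that humans without time pressure often make reflex-like errors at 160–250 ms.

Published findings are not uniform, so I'll bootstrap the scores and see whether individual animals agree.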